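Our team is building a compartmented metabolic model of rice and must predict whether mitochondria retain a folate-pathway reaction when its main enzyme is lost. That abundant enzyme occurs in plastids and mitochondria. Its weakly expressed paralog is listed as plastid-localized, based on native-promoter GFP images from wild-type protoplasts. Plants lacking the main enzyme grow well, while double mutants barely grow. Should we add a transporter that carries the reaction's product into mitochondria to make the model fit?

The transporter is needed only if the remaining enzyme is absent from mutant mitochondria, so trace where that assumption originates. The model takes its assignment from an image. The image records only pools above background, and it was made in cells containing the main enzyme. A scarce protein can escape detection in one compartment while its abundant counterpart is present, however bright its other location appears. Thus the image cannot establish absence in the mutant you are modeling.

Put the native-promoter fusion into verified main-enzyme knockout protoplasts and wild-type protoplasts on the same day. Compare overlap with a mitochondrial marker in single sections at identical settings. Separately, test a strong-promoter fusion in wild type.

Mitochondrial labeling in both tests supports keeping the reaction there without adding transport. Labeling only under strong expression could be an artifact. If neither shows it, transport remains a candidate. Do not convert mutant brightness into wild-type reaction capacity. The effect is only sparsely documented, so confirm the assignment through mitochondrial proteomics or compartment-specific complementation.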